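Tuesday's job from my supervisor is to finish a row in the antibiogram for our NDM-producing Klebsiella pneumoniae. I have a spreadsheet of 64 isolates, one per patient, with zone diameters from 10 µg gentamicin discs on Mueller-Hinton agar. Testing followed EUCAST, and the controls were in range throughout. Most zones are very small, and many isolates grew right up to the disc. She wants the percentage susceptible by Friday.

My first thought is whether these small zones need confirming. They would if the drug were cefiderocol. In metallo-β-lactamase-producing Enterobacterales, its discs can give false resistance even below the area of technical uncertainty, and I would send every resistant or uncertain result for iron-depleted broth microdilution before counting it. That drug relies on iron uptake systems to enter the cell, which is probably one reason the agar matters so much.

These discs contained gentamicin, though. It does not enter by that route, so the concern does not carry over just because the organism makes NDM. Disc diffusion is a standard test for it, and our controls passed. Extensive resistance is also plausible, since NDM producers often carry aminoglycoside resistance genes.

I will therefore take the zones as recorded and apply the current EUCAST gentamicin breakpoint, along with its notes on use. I will divide the number of susceptible isolates by 64, multiply by 100, and state the method and denominator beside the figure. I do not need to order any extra testing.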